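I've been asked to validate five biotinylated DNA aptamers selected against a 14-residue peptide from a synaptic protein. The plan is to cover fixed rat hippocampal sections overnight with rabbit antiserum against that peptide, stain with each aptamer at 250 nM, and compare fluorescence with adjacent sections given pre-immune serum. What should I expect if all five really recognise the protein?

I'm using one binder to hide a target from another, and the two were obtained in different ways. A mask protects only the spot it sits on. If the processes that produced the binders favour different spots, both can be perfectly specific and never get in each other's way.

Is there room for that here? A linear epitope can be seven or eight residues, so this peptide could hold two. The rabbit may have responded mainly to one, perhaps ignoring a conserved stretch, while aptamer selection doesn't depend on immunogenicity. So some good aptamers could fade while others stay bright, and I can't predict which. If I called the bright ones off-target, I might throw away useful reagents. More serum wouldn't supply antibodies the rabbit never made.

I'll mark any unblocked aptamer as unresolved and ask whether it binds peptide already held by antibody. That means capturing the antiserum on protein A beads, giving half 3 µM peptide for an hour, washing three times, and adding 1 µM aptamer to both halves. After washing and elution, I'll count copies by real-time PCR. Enrichment with peptide, while a blocked aptamer stays near background, would support a second epitope.

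Then I'll stain with a 50-fold molar excess of recombinant protein, which should reduce this signal but spare an unrelated aptamer's. If both tests agree, and a pull-down recovers the endogenous protein, I'll keep the aptamer.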